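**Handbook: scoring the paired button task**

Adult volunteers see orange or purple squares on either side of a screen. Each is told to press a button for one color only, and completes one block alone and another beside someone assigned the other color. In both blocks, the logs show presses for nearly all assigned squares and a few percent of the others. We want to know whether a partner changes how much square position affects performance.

1. Read the press rates. Subjects who always respond, as animals trained only to choose between two responses may, score 50% at both compatibility levels on balanced trials, forcing a zero effect. These volunteers already withhold selectively, so that problem is absent.
2. Keep the solo block as collected, because extra training is unnecessary.
3. Fit the usual binomial mixed model of accuracy, since its compatibility-by-condition interaction addresses the question.
4. Inspect your own estimates and intervals in each condition, because results differ between laboratories.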